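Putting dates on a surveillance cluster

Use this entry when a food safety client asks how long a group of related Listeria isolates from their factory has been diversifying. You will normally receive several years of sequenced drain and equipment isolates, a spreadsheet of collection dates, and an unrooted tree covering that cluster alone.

1. Plot root-to-tip distance against date only as a first look. A tight line suggests temporal signal but cannot confirm the root.

2. Convert branch lengths to substitution counts, because the Poisson model expects them.

3. **Fit the root and dates together.** Run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, or use treedater or LSD with root search. This step matters most, because the regression behind TreeTime and rtt neglects shared ancestry and can misroot even clocklike data, forcing implausible durations.

4. If the client requires TreeTime, fix the root from step 3 to prevent rerooting. This workaround is untested, so check its output too.

5. Run DiagnoDating's predictive check with false discovery rate correction, to see whether the fit reproduces the observed branch lengths.

6. Test residuals across posterior trees and record the median Anderson-Darling p-value. A single best tree gives residuals with too little spread.

7. If the joint fit fails, look at extreme branches, since recombination, uneven rates, population structure or weak signal may be responsible. Report a pass only as no misfit detected, because wrong dates can pass.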